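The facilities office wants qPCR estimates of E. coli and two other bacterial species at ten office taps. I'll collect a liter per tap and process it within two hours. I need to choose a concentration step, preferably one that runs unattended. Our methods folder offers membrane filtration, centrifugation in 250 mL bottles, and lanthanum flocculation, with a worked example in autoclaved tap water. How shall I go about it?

Flocculation would save the most hands-on time. Its example, though, uses water that has been through a step mine will never see. When a procedure forms its collecting material inside the sample, the sample is effectively one of the reagents, and pretreating it can amount to changing the recipe.

I can't deduce the direction from that, but for lanthanum it is known: autoclaved tap water can give good capture when fresh gives no enrichment. Too little alkalinity is the likely explanation, though unproven. Copying the example could leave most cells in the liquid I discard, and make every estimate low.

My version will begin with 1.68 g of sodium bicarbonate dissolved in each liter. That is 20 mM, and it improves capture considerably, unlike tuning the pH between 7 and 9. Then I'll add 2 mL of 100 mM lanthanum chloride, mix for 20 minutes, settle for 60, take off the top 90% and homogenize the rest.

Some species remain half captured or worse even with bicarbonate, so each target gets its own pilot and recovery factor in fresh office water. I'll measure both phases instead of trusting visible flocs, and use filtration for any target that falls well short of 60%.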